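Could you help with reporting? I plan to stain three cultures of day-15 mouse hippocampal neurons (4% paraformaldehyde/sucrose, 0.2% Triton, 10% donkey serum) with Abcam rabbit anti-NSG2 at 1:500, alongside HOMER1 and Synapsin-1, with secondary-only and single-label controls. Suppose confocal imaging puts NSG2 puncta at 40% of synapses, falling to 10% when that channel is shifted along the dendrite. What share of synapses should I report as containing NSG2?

Let's start with what the two numbers mean. We see NSG2 at 40% of synapses, and the shift tells us that puncta at this density would hit about 10% by accident. Subtraction gives 30 percentage points above chance. If accidental overlap occurs only as an extra among otherwise negative synapses, we get (40 − 10)/(100 − 10), or about 33%.

Now suppose that figure turned out wrong despite clean controls. Secondary-only and single-label samples test background and bleed-through, but cannot tell us what the primary binds. The obvious alternative is NSG1, a relative also found in dendritic endosomes. To bring our estimate down from 30% to 15%, though, NSG1 alone would have to account for half the excess overlap. That needs strong cross-reaction and many synapses with NSG1 but no NSG2. The proteins are only roughly half identical, leaving plenty of distinct epitopes, and their distributions overlap, so weak cross-reaction would often just brighten puncta we already count. Nothing here points to an error that large. We can check the immunogen and any knockout validation for this antibody, but kinship alone gives us no reason to discount the number.

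We should also consider resolution. Confocal imaging blurs objects over roughly 250 nm laterally and more axially, so an endosome beside a postsynaptic density can overlap it. That limits what we mean by containing NSG2, while leaving the association with synaptic sites intact. Shifting along the dendrite is a sensible baseline because it keeps the signal over the cell.

We should report that roughly 30% of synapses, about a third, have associated NSG2 beyond chance, and give the 40% observed and 10% shifted values alongside it. We would define synapses as paired HOMER1 and Synapsin-1 puncta, and describe NSG2 as detectable at or immediately beside them at day 15.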